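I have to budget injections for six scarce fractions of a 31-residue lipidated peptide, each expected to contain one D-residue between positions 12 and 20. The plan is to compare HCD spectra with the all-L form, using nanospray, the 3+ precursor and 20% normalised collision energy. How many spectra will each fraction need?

Counting replicates assumes that the chosen ion carries the difference I want. Averaging reduces scatter, but if a setting gives no contrast, it only measures that absence more precisely.

Here the untested setting is charge. In a peptide of this kind, 3+ can fragment well without revealing the site, for reasons unknown. I could use up all six fractions and locate nothing.

The evidence covers only one peptide, but mine is similar and scarce, so I'll isolate 4+ and budget about twenty spectra per fraction and reference. I'll divide each intensity by the total of matched fragments, then find the doubly charged y ion with the strongest significant gain over the reference. That cleavage should lie one or two bonds C-terminal to the D-residue, so I'll report a window of about three residues. Any flat profile stays unresolved, since sites near the ends can escape detection.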